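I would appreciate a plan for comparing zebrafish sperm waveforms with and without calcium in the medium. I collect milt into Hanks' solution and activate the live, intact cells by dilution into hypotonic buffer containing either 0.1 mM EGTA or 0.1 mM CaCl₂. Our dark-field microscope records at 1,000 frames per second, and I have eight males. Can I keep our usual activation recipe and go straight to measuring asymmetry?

Yes, keep your recipe. The time to worry about it is when sperm have been demembranated and depend on ATP from the bath. In those preparations, an ATP level that works in EGTA can leave the calcium samples motionless, so ATP has to be chosen by titration in high calcium. Your cells are intact and supply their own ATP, which leaves no bath concentration to choose. Proceed as follows.

1. Keep each male's milt on ice and divide it between the two conditions. Match the pH, osmolality, temperature and dilution, and alternate which condition you record first.
2. Dilute enough that any calcium carried over from the Hanks' solution is well below the EGTA concentration.
3. Activate one aliquot at a time and film at the same short delay after mixing, because motility declines quickly. Stay at 1,000 frames per second, since intact sperm beat much faster than reactivated ones.
4. Count moving and still cells in each field. Record the fraction beating separately from beat frequency.
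5. Select cells attached by the head whose flagella are free and in focus. Trace at least five frames spanning one full cycle.
6. Pool the tangent angles for each flagellum and fit θ(s) = κs + b, where s is arc length and b is an orientation offset. Take |κ| as the asymmetry. This uses the whole trace, whereas a ratio of bend curvatures samples only one position.
7. Check that the residuals oscillate evenly about zero. If they are skewed, analyse the flagellar regions separately.
8. Average |κ| for each male in each condition, and report the paired difference with its confidence interval, alongside frequency and the fraction beating.

Describe the result as an effect of external calcium. The membrane still regulates what reaches the axoneme, so the concentration inside is not the one in your buffer.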